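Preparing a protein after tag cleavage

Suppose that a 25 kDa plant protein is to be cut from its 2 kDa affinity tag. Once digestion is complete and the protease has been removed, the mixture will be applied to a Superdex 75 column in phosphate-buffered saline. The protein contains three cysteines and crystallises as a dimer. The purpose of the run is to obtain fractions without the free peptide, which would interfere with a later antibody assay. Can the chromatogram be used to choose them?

It can. Size exclusion needs independent support when its purpose is to count subunits. Unreduced FabG from E. coli DE3 illustrates why: it elutes like its crystallographic tetramer, although it is mostly a disulfide-dependent hexamer. Assigning a stoichiometry therefore calls for direct mass measurements.

Here the only question is whether protein and peptide come off separately. Even the monomer is more than twelve times the mass of the tag, and a dimer or larger assembly would emerge further ahead still. The choice of fractions is the same whether or not the cysteines link any chains, so the ordinary procedure applies.

1. Equilibrate the column with two column volumes of filtered, degassed buffer, and confirm that the baseline is steady.

2. Centrifuge the digest for ten minutes at top speed in a chilled microcentrifuge to remove particles.

3. Load no more than about 2% of the bed volume, or roughly 0.5 mL on a 24 mL column. A small load keeps the peaks narrow.

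4. Elute at the manufacturer's recommended flow rate, collecting 0.5 mL fractions for a little more than one column volume.

5. Follow the absorbance at 280 nm and, if possible, at 214 nm. A peptide without tryptophan or tyrosine gives almost no signal at 280 nm, but its peptide bonds absorb at the shorter wavelength.

6. Locate the early protein peak and the late peptide peak, and check that the trace returns to baseline between them.

7. Run the early fractions on an ordinary reducing SDS gel to identify those containing the 25 kDa product.

8. Pool those fractions, stopping well before the peptide begins to emerge, and measure the protein concentration.

Record the pool as cleaved protein separated from free tag, and take it forward to the antibody assay.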